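Whatever we add to observe a living process may also act on it.

Neuroscientists count connections between neurons by recording from pairs with fine pipettes. In rat hippocampal slices, this can find far fewer connections than optical methods do. Fluid spilling from the approaching pipettes possibly quiets the synapses beforehand.

Cell biologists locate a membrane lipid with a fluorescent protein that binds it. Binding also takes the lipid out of service, scattering a recycling compartment that depends on it, although cargo still leaves the cell normally.

In both, the controls are exposed too.

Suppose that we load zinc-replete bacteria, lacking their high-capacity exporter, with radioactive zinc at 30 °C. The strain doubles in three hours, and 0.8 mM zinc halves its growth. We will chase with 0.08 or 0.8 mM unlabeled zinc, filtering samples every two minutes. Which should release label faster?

Every sample receives a reagent that reaches the working machinery. Such reagents can shift the baseline while the measurement looks clean.

| Case | Addition | Possible misreading |
|---|---|---|
| Slices | Pipette fluid | Few connections |
| Cells | Lipid probe | No central compartment |
| Bacteria | Unlabeled zinc | Weak export |

Expect the stronger chase to release label no faster, and possibly about 40% slower, though that figure rests on thin evidence. Surplus zinc probably inhibits the cells or dilutes their internal tracer, so total export need not have fallen.

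The chase is itself a zinc dose, and 0.8 mM is this strain's half-inhibitory concentration. Start at 0.08 mM, keeping a large excess over tracer. Measure total cellular zinc by mass spectrometry before and after each chase. If it soars while label loss slows, treat that dose as overload and use a lower one.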